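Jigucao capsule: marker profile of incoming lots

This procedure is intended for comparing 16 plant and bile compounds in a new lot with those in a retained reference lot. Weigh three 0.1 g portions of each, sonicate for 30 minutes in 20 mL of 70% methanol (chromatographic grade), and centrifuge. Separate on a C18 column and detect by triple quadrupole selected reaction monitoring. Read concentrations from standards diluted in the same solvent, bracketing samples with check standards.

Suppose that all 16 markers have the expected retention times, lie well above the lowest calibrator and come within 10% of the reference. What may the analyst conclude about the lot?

Interpretation. The straightforward reading is that the new lot contains the same 16 markers as the reference, in closely similar amounts. Matching retention times and selected transitions support their identities, and the signals are high enough that noise near the quantification limit is not a concern.

The main question is whether standards in clean solvent can represent a capsule extract. Other ingredients may suppress or enhance ionisation, and a single sonication may not extract everything, so calculated concentrations can differ from the true contents. This procedure, however, compares two lots of the same formulation, weighed, extracted and measured in the same way. A proportional bias shared by both cancels in their ratio. If a marker reads 30% low in each, for example, the comparison is unchanged. To conceal a substantial difference, the bias would have to differ between lots by just the amount, and in just the direction, needed to offset it. With all 16 markers in agreement, there is no reason to suspect such a coincidence.

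The straightforward reading holds. With the bracketing check standards within their limits, the analyst may conclude that the lot matches the retained reference in its profile of these plant and bile compounds. Record each marker's mean, the spread of the three portions and the percentage of the reference value, and report the result as "Marker profile consistent with the reference lot; all 16 markers within 10%."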